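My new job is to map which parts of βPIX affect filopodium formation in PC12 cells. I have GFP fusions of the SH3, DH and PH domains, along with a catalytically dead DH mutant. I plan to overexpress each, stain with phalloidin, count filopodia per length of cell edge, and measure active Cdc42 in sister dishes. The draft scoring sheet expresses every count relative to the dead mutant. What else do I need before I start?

The denominator matters most, because it affects the whole map. Overexpressed dead βPIX DH raises Cdc42-GTP in PC12 cells. The likely explanation is that it still binds myosin II and displaces the cell's own exchange factors from that inhibitor. If I score against it, an active domain could look silent and a silent one inhibitory.

So I need plain GFP in every round, transfected and collected on the same schedule as the fusions. I'll compare each construct with it for filopodia and for active Cdc42 divided by total Cdc42. Labs get differing results with this mutant, which makes my own comparison necessary. For the mutant and GFP dishes, I'll also precipitate endogenous βPIX through an epitope outside DH, blot for myosin IIB and βPIX, and take their ratio.

Can I count on this? A repeatable Cdc42 shift in either direction firmly tells me that the mutant isn't inert. The precipitation is worth a try for detecting lost association, but it won't demonstrate direct competition.

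I'm rewriting the sheet with GFP as the reference and dead DH as a test construct.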